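Dozens of malformed brain vessels can follow a supposedly low dose of a lesion-inducing vector in newborn mice. "Low" was defined by work aiming to reach many cells, whereas a lesion probably needs only a rare event.

A TEV protease site altered in a way that test-tube reactions tolerate can go almost uncut in cells, probably because a neighbouring folded domain limits access. Each benchmark has been taken outside the class that defined it.

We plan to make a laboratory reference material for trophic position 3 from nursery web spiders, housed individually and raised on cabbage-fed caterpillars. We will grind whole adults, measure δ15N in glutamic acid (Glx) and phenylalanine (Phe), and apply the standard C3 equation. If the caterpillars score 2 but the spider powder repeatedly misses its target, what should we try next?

This plan also relies on a benchmark from another class, which will pull predictions toward that class.

| Benchmark | Source | New case |
|---|---|---|
| Suitable dose | Widespread delivery | Sparse lesions |
| Tolerated change | Test tubes | Cells |
| 7.6‰ per step | Other consumers | Spiders |

A score near 2.25 could lead us to discard sound material or adjust a healthy instrument.

Try changing the calculation first. Spiders seem to widen the Glx−Phe difference by only about 1.9‰, leaving them 0.75 short unless their step has its own term. Use 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64, which should give about 3. Because support for the constant is limited, also subtract the caterpillars' Glx−Phe difference from the powder's, and check that the result falls well below 7.6‰.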